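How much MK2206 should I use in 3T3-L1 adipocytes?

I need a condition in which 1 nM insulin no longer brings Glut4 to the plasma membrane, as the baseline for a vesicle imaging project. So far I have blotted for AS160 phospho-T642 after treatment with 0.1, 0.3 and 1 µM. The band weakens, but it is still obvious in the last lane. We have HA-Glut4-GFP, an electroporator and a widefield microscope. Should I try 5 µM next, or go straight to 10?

**Best answer:** You may already be using enough. At 1 nM insulin, about 1 µM MK2206 can stop Glut4 translocation while plenty of T642 phosphorylation remains. Why is unsettled, but your leftover band need not represent any leftover response. Chasing it adds unnecessary drug and invites off-target effects. Let your microscope pick the dose.

1. Electroporate HA-Glut4-GFP alone or with Akt2-W80A, an MK2206-resistant mutant. Aim for near-endogenous expression of both.
2. Remove serum for two hours. Give vehicle or 0.01, 0.03, 0.1, 0.3, 1, 3 or 10 µM drug for 60 minutes, followed by 30 minutes with or without 1 nM insulin.
3. Stain HA on unpermeabilized cells. Subtract background from both channels and measure HA/GFP in about 50 cells per condition, in at least three experiments.
4. For each dose, calculate the remaining response as (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).
5. Take the lowest dose that meets a tolerance you fixed beforehand, say 5–10% remaining, depending on your noise.
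6. Confirm that W80A cells translocate normally at that dose, with an insulin dose-response matching uninhibited controls. Also confirm that the mutant changes nothing without drug.

Don't skip that last step. Rescue ties the block to Akt, which a viability stain cannot do. The mutant's resistance is only established up to 1 µM, so failed rescue at your proposed 5 or 10 µM could mean either inhibition of the mutant or an off-target effect.

Keep your blot as evidence that the drug engaged Akt, without requiring any particular band intensity. Labs have had mixed results here, and these doses come from one mouse adipocyte line, so check by blotting and imaging sister cultures. Titrate afresh if you change cells, shorten the pre-incubation, use saturating insulin or study another Akt output.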